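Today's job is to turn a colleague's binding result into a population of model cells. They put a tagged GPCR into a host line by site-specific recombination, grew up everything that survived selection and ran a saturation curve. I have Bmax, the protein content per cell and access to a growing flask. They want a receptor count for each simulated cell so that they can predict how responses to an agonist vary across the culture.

I can get the average straight away: M = 0.602 × Bmax × P, using fmol/mg and picograms per cell on the same protein basis.

My instinct is to add modest scatter, since every cell uses the same locus. But these cells have only proved that they resist an antibiotic. Depending on the receptor, such a pool can be uniform or run from undetectable to very high. I know of no reliable figure for how often that happens. If half are blank, my tidy curve would double the number of expressers and halve their receptor load. So the shape is unknown, and finding it comes first.

I'll ask for flow cytometry, with parental cells setting the cutoff. If we image instead, I'll count nuclei so that dark cells are included. The stain must match what the radioligand reached: chilled live cells and an extracellular tag for surface receptor, or permeabilised cells for total.

With those data I can resample background-corrected intensities, scaled to average M. Alternatively, I can set a fraction f to zero and give the rest a mean m = M/(1 − f). If they look lognormal with CV c, then σ² = ln(1 + c²) and μ = ln(m) − σ²/2. The overall CV becomes √[(c² + f)/(1 − f)].

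While waiting, I'll keep M fixed and cross f = 0, 0.25 and 0.5 with c from 0.35 to 1.5, labelling these as stress tests. I'll also give negatives a small count, since undetectable receptor may still signal. If the conclusion moves, it has to wait for the measurement.

Before handing over, I'll check the simulated mean, negative fraction and upper tail against the data. Ideally we'll also co-stain a signalling readout and compare positive and negative cells within each well.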